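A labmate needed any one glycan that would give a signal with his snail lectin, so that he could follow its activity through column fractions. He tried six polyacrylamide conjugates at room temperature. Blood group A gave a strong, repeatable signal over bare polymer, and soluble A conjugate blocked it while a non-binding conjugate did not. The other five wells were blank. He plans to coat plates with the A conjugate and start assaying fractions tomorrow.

His plan is sound. Screening on one carrier becomes a problem when blank wells are taken to mean that a protein cannot recognize those glycans, since another presentation might bind. Such a claim would need albumin conjugates too, a run at 4°C and natural material. He needs just one working ligand, however, and has a specific, reproducible one. Nothing he will do depends on the five blanks. He should coat with the A conjugate, keep the bare polymer control and assay his fractions under the same conditions.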